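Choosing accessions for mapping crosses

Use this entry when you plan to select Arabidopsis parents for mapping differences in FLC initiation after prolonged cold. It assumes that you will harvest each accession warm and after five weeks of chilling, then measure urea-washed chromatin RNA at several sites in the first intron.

1. Measure total RNA from every harvest too, because chromatin alone can make altered splicing look like altered initiation.
2. Before reading ratios, calibrate each warm total profile against genomic DNA. A 5'-to-3' fall puts lariat degradation speed kd above elongation speed v, so with both constant, a 3'-rising cold/warm total ratio signals slower splicing.
3. To separate initiation F from splicing ks, jointly fit both ratios using S(x) = F[(L − x)/v + 1/ks + fx/kd]. Here x is position, L intron length and f the lariat fraction (1 for total, fitted for chromatin).
4. Select parents by their fitted change in F.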